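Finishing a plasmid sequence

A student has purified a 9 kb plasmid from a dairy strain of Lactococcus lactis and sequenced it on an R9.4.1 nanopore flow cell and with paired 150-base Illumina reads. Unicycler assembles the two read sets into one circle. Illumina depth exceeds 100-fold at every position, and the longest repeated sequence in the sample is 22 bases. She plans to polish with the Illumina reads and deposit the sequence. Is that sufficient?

A hasty verdict that she needs long-read polishing would add a step with nothing evident to repair. That step matters for a typical bacterial chromosome assembled from these read types. There, Unicycler leaves errors that survive short-read polishing, probably because many lie where short reads cannot be placed uniquely, such as rRNA operons and insertion sequences. Running medaka before NextPolish can remove most of them, although medaka temporarily introduces many errors of its own.

Here the longest repeat is 22 bases. A 150-base read spans it with unique sequence to spare, and every position is deeply covered. The short reads can therefore reach the whole molecule. Medaka would mainly introduce homopolymer indels for the next program to remove.

She should proceed as planned. She runs NextPolish on the Unicycler assembly with the Illumina pairs, maps the reads back to the result, and checks for positions where they consistently disagree with it, including across the point where the circle closes. If there are none, she can deposit the sequence.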